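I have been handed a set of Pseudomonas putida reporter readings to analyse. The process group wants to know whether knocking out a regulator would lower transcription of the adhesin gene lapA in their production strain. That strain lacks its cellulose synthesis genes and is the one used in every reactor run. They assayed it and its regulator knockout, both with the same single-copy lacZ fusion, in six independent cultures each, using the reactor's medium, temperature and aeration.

The missing cellulose genes make me pause. When such a deletion is added just to ease handling, it can interact with the regulator mutation, and the ratio may then misrepresent the matrix-producing organism. That calls for an intact pair.

But which organism am I being asked about? The reactors run this very strain. It stands in for nothing else, and any interaction with the deletion is part of the effect the group will really get. Restoring cellulose would answer a different question. The growth conditions match too, so I will use the data as they are.

I will confirm that OD600 came from the dispersed suspensions that were assayed, then calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). Next I will subtract the parent's mean log activity from the knockout's and exponentiate that difference and its 95% confidence limits. My report will give this ratio and the absolute difference, labelled as applying to the production strain under reactor conditions.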